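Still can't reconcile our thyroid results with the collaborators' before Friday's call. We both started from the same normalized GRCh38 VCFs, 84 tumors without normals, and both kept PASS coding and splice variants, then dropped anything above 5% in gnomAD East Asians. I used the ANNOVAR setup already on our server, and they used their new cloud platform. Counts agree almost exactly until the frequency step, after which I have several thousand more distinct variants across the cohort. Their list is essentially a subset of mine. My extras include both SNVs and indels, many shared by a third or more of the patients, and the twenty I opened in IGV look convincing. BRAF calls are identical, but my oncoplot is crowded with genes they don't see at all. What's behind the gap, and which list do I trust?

My best bet is that you are using different gnomAD releases, and your extras are common germline variants. Older ANNOVAR setups often carry gnomAD v2, which was built on GRCh37 and lifted over. Even very common coding variants can be missing, probably through liftover losses and differences in coverage, calling and quality control, and a blank frequency passes as rare. That can leave thousands of extras across a cohort, even at 5%. The cloud platform probably uses v3 or v4, both native to GRCh38. Inherited variants look convincing in IGV, and in thyroid cancer little besides BRAF V600E should recur in a third of patients.

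I would provisionally trust their list. To confirm, check the database name in your ANNOVAR command, then compare your annotated frequencies for those twenty variants with the gnomAD v4 browser.

If yours are blank or near zero but the browser shows over 5% in East Asians, it is the database. Download gnomad41_exome and gnomad41_genome for hg38, reannotate with blanks kept distinct from zero, and drop variants exceeding the cutoff in either. Check quality flags and allele numbers for any that are common only in the exomes, since those frequencies may be artifacts. If your own table already shows over 5%, your script is probably filtering on overall frequency instead of the East Asian column, or misreading the values. If the variants are rare, absent or flagged in the browser too, ask whether their platform also applies gnomAD quality flags or an internal frequency database. Should that leave it unexplained, send them the twenty and ask for the exclusion reason for each.

Even their list will be mostly germline, because 5% is very permissive without normals. I would move both pipelines to 0.1% in any well-sampled gnomAD population, exempt known hotspots, and review any other variant recurring in more than a few patients, checking it against a local population database if available. Private germline variants will still remain, so treat novel genes and mutation burden cautiously.

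For Friday, bring the rerun counts and oncoplot, and agree on one current release, frequency field and rule for missing values. If the download is too slow, ask them to export their unfiltered annotations and join those to your variants by chromosome, position and alleles.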